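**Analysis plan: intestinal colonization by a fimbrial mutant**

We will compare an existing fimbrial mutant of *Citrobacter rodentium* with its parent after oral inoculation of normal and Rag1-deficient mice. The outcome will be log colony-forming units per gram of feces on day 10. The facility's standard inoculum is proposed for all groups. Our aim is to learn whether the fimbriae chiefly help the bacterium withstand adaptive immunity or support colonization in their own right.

The inoculum will be fixed only after a pilot in Rag1-deficient mice, with small groups receiving each strain at the standard dose and at one tenth of it. A dose will qualify if the parent colonizes consistently and mutant counts are clearly lower on day 10.

Equal counts at a single dose would be ambiguous, because an inoculum that reveals a defect in normal mice can obscure it in immunodeficient ones. The precedent is a *Borrelia burgdorferi* adhesin mutant, which ties with its parent in SCID mice near 10^4 organisms but not near 10^3. That precedent is anecdotal, and our pilot will check whether it applies in the gut.

Both hosts will then receive identical doses. We will model log burden on strain, host and their interaction, reporting the interaction with its interval because its precision is not yet known.

We will retain the standard dose if both qualify and adopt the lower if it alone qualifies. Otherwise, we will test nearer the parent's colonization threshold before attributing the phenotype to adaptive immunity.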